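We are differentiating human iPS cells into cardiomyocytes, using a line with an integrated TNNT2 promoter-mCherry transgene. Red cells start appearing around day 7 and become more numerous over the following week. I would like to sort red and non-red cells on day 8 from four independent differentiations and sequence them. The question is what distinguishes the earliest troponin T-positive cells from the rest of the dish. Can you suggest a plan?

A cell registers as red only after the transgene has been transcribed and enough mCherry has matured to cross your threshold. Troponin T is made from a separate gene on its own schedule. While expression is starting, cells can therefore contain troponin and still look dark, which would put cardiomyocytes in both tubes and flatten your comparison. Stricter gating cannot find them. An αSMA reporter can miss most positive cells early after heart injury, but that evidence is narrow, and your line may have no delay.

1. Run a pilot on day 8 exactly. Co-stain mCherry and intracellular troponin T within the population you intend to sort. Set thresholds using differentiated parental cells, undifferentiated cells and fluorescence-minus-one controls, all processed alike.

2. Measure sensitivity, s, the fraction of troponin-positive cells that are red, and purity, v, the fraction of red cells with troponin. Also record p, the troponin-positive fraction overall. Excellent purity can coexist with very poor sensitivity.

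3. Calculate contamination of the dark fraction as c = p(1 − s)/(1 − ps/v). Do this even if sensitivity is high, because an efficient differentiation leaves few true negatives.

4. Sort live on mCherry if s and v exceed 90% and c is below 10%. These are suggested working targets.

5. If the pilot fails, validate a later day, accepting more mature cells, or keep day 8 and sort on the protein. The latter suits your question. Apply a fixable viability dye, fix and permeabilize under RNA-preserving conditions, and stain troponin T with RNase inhibitors. Exclude red cells from the antibody-negative group. Test RNA quality first, and use fixation-compatible extraction and library preparation.

6. If agreement is poor but you need living day 8 cells, report the comparison as reporter-positive cells versus a mixed population.

7. Before sequencing, measure troponin T protein and TNNT2 RNA in both fractions, especially the negative one. Rechecking mCherry only shows that the sorter worked.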